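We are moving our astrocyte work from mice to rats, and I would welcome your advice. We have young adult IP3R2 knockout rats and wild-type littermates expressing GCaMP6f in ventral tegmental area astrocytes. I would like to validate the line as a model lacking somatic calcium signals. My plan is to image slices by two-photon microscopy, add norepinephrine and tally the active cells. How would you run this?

Treat silence as something to test. In the mouse VTA, most knockout somata can retain a sustained rise about a third the height of the large wild-type oscillations, so a tally can miss a substantial deficit. That picture rests on little evidence and may not carry over to rats.

1. Establish the wild-type response first, using the steps below. Mouse results vary inexplicably between labs, from nearly all somata responding to no evident response at high doses. If your VTA stays quiet, test hippocampal astrocytes as a positive control. Quiet knockouts tell you nothing while wild types are also quiet.
2. Find expressing, SR101-positive somata at 820 nm. Fluorescence there is calcium-independent, which avoids favoring active cells.
3. Collect three baselines at 920 nm, then deliver 10 μM norepinephrine for three minutes in TTX.
4. Convert traces to (F − F0)/F0, taking F0 from before the application. A moving baseline could remove a slow rise.
5. Mark onset when the whole field exceeds its baseline mean by two standard deviations, and analyze one minute from there. Call a soma responsive at four standard deviations above its own baseline mean.
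6. Base your verdict on maximum amplitude, area under the curve and shape. Leave out peak frequency, which is unreliable for plateaus.
7. Probe the source by washing out and reapplying norepinephrine with a blocker, comparing second-to-first ratios against blocker-free slices. Use 10 μM prazosin to test α1 receptors in wild types. In knockouts, test store release with 100 μM 2-APB, or with 50 μM cyclopiazonic acid begun immediately after the first application. Since 2-APB also blocks store-operated entry, check that 25 μM BTP-2 spares the signal.

If a smaller rise persists, describe the rats as having reduced somatic signaling and give the ratio you measured.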